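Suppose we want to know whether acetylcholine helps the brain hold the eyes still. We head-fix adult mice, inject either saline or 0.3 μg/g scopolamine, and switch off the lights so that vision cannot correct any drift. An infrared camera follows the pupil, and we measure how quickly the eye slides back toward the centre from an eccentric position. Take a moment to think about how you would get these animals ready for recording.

Most of you will have said pilocarpine, to keep the pupil small. After scopolamine, however, that drop alone fails to stop the pupil from opening too far. The evidence there is anecdotal, mind you. And you cannot conveniently wait, because even in room light this dose dilates the pupil within minutes and for at least an hour and a half.

So you add brimonidine 0.2%/timolol 0.5% drops. That combination allows dark tracking in adult mice after saline or this dose of scopolamine. Who gets it? Every mouse does, or your drug comparison becomes an eye drop comparison as well.

The best volume and timing remain to be worked out. Start a few scopolamine mice on your usual pilocarpine plus just enough to cover the eye, and try pilocarpine alone another day. Follow pupil diameter, lost frames, alertness and temperature to the end. Check eye movements under both regimens in saline mice too.

If the added drops disturb those controls, or make animals cold or drowsy, adjust and pilot again. Unless pilocarpine alone lasts the whole session, run both groups on the combination.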